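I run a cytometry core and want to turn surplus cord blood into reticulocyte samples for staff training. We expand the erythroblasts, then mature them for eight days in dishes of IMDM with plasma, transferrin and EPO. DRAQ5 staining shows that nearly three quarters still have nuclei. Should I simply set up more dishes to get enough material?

Mostly nucleated harvests like yours can arise because IMDM itself restrains differentiation, despite added plasma. Before adding dishes, try human plasma-like medium, which better matches blood and may roughly double enucleation while raising cell numbers. It needs only 2% human serum, 3 U/mL EPO and 500 µg/mL holo-transferrin. This recipe supports cord cells, but the expected gain rests on limited adult evidence. Run three cord donations in both bases, identically supplemented, seeded and fed, then choose by day 8 yield: viable cells × enucleated fraction ÷ starting cells.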